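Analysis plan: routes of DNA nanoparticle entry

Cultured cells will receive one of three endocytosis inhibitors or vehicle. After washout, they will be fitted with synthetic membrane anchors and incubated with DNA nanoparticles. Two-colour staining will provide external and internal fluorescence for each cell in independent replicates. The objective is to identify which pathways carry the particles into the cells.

These signals arise as particles continually attach from the medium and some enter, so their sum is not fixed. Pretreatment can weaken attachment despite synthetic anchors, and we therefore anticipate decreases in both channels. Internal fluorescence alone could exaggerate a pathway's role.

For each drug, we will report background-subtracted treated/vehicle ratios for the surface (S) and interior (I). I well below S will suggest impaired entry. Comparable decreases will leave the pathway unassigned. Because this expectation rests on limited evidence, we will also measure binding at 4 °C.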